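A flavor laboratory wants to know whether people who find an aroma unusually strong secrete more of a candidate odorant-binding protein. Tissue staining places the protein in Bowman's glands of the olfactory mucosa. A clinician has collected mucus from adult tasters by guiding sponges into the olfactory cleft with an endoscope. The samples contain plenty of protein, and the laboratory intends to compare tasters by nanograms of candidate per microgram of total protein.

**1. Do the placement and yield establish that this is olfactory mucus?**

No. Olfactory mucosa lies in deep patches, so even a well-placed sponge probably absorbs mostly respiratory mucus, which is also rich in protein.

**2. Which collection should the laboratory favor?**

It should favor a small head-down lavage. The taster kneels, forehead on the floor, receives 1 mL of 37°C saline in one nostril, waits one minute, and stands to drain it into a tube. The fluid goes straight into liquid nitrogen, then to −80°C. Dividing target by total protein cancels the dilution. For the gland marker lipocalin 15 (LCN15), expect a ratio roughly ten times that from a cleft sponge.

**3. How can the choice be checked for this candidate?**

The evidence is thin and covers only LCN15, so pilot lavage and sponge in opposite nostrils. Also collect respiratory mucus with a sponge left in the nostril for ten minutes. For both LCN15 and the candidate, divide each sample's target-to-protein ratio by the respiratory ratio. Choose the method with greater enrichment, whatever its protein yield.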